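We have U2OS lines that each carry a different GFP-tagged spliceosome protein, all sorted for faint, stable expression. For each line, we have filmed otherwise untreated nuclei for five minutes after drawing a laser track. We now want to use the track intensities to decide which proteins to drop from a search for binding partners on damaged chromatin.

Track brightness comes from arriving molecules, and those busy splicing can rarely arrive within minutes. Before sites saturate, roughly,

enrichment ∝ site abundance × affinity × free fraction.

A small free fraction therefore makes even a strong binder look negative. Before dropping a candidate, retest at two to four times the expression, and separately after an hour in 50 μM DRB or 100 nM spliceostatin A, which can release protein by inhibiting transcription and splicing, respectively. If all three reveal stripes, keep it. Limited availability is then plausible, although normal endogenous accumulation remains unproven.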